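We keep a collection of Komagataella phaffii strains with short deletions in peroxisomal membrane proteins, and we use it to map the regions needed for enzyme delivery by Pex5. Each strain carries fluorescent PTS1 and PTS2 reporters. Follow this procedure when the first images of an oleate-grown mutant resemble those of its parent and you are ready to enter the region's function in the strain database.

1. Record only that no defect was detected at native Pex5 levels. Pex5 is reused, and a surplus could conceal a faulty cycle.

2. Make Pex5 repressible in parent and mutant. Include a Pex5 knockout to define failed import, although it cannot reveal spare capacity.

3. Lower Pex5 while keeping parental import normal, because this is what exposes a hidden weakness. Try a tenfold reduction and confirm similar levels by immunoblot. That target rests on limited evidence from budding yeast Pex7, so titrate it here.

4. Measure peroxisome-to-cytosol ratios at both levels. A mutant PTS1 deficit appearing only after depletion means the region is required when Pex5 is limiting. PTS2 import should remain normal, since losing both suggests general damage.

5. Look for trapped Pex5 at native expression, because depletion cannot separate poor entry from poor recycling. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex5. Enrichment in the mutant suggests failed return, but placing Pex5 inside the organelle requires protease protection.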